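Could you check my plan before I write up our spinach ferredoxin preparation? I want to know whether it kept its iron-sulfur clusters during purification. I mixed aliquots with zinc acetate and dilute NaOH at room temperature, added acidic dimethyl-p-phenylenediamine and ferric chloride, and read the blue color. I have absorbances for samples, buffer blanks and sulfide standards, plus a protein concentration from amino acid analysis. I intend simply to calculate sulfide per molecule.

Methylene blue reports only the sulfur that reaches the reagent as sulfide, so the release step determines what you measure. When the target is covalently bound sulfur that alkali can liberate, release takes prolonged heating with trisodium phosphate, SDS and zinc. Ascorbate is left out there, because no reductant is needed and it lowers the yield in hot NaOH.

Your clusters already contain inorganic sulfide, which the acidic reagent frees, and your tubes stayed at room temperature. There is no hot alkaline step to optimize, so go ahead as planned.

1. Subtract the buffer blank from every reading.
2. Fit a line to the standards and confirm that your samples lie within their range.
3. Convert each absorbance to nanomoles of sulfide, allowing for any dilution.
4. Divide by the nanomoles of ferredoxin in the aliquot.

Intact spinach ferredoxin holds two inorganic sulfides per molecule, so half your ratio estimates the fraction that retains a cluster. Report the measurement as acid-labile sulfide, along with the spread among replicates.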